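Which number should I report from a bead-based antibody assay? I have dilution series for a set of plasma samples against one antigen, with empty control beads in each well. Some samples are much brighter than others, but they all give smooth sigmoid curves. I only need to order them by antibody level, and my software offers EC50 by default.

Polyclonal plasmas each produce their own binding curve, and these can plateau orders of magnitude apart. That height can track antibody level, yet EC50 discards it by locating each curve's own midpoint. Overlay your curves unscaled. If plateaus differ widely, report the background-subtracted area over a common log-dilution range, or log(antigen beads / empty beads) at about 1/100. Near-plateau readings remain useful unless samples converge on the same ceiling. Evidence across platforms is thin, so confirm your ranking against an independent quantitative assay.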